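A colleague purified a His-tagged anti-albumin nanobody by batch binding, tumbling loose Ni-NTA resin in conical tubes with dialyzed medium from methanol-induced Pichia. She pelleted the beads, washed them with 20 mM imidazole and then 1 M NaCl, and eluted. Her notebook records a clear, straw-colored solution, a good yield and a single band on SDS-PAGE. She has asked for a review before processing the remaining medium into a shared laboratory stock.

Most people would start with the same washes and accept the same gel, since Pichia secretes so few proteins of its own. However, a nanobody should be colorless. The straw tint suggests a culture pigment bound to the protein, which gel purity does not reflect. More salt will not release it, and ammonium sulfate precipitation or anion exchange is unlikely to help. Activated carbon can take most of the product and still leave color.

The essential revision is to wash the loaded beads with lauryldimethylamine N-oxide (LDAO). The identity of the detergent matters, because Empigen works poorly and Triton X-100 does not work at all.

She should prepare all washes and the eluent in 20 mM Tris, 150 mM NaCl, pH 8.0, and proceed as follows.

1. Bind PBS-dialyzed medium to the resin, then pour the slurry into an empty gravity column for thorough washing.
2. Apply 20 settled-bed volumes of 20 mM imidazole.
3. Apply 20 bed volumes of 1% LDAO to strip the pigment.
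4. Rinse away the LDAO with 30 bed volumes of unsupplemented buffer.
5. Recover the nanobody with 300 mM imidazole.

Recovery should be largely unaffected, but the procedure rests on a handful of similar constructs. She should therefore try two small aliquots first, one with LDAO and one without. Full spectra, taken at equal protein concentration against the eluent, should show the broad peak around 400 nm disappearing. Approval requires no visible tint and no measurable signal between 350 and 500 nm.

She should also examine the detergent wash by SDS-PAGE and test albumin binding in both eluates. Weaker binding would justify trying 0.1–0.5% LDAO, with fresh spectra because pigment removal is uncertain at those levels. Failing that, she could try hydrophobic interaction chromatography, or cation exchange if the nanobody tolerates a pH below its isoelectric point. Leftover LDAO should be quantified for detergent-sensitive uses. Her existing batch is not necessarily useless, as the pigment has not been shown to disturb assays.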